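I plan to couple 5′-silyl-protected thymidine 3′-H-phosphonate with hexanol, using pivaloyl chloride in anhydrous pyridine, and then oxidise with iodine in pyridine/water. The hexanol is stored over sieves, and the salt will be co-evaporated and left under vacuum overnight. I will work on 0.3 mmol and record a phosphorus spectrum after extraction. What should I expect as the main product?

Most people would ask first about moisture consuming the activator, but your drying takes care of that.

A subtler matter is that a reactive intermediate will sit in a vast excess of a mildly nucleophilic solvent, and sheer concentration can make a sluggish side reaction important. With anomeric H-phosphonates of silylated deoxysugars, pyridine can push out the activated phosphorus group and leave an N-glycosyl pyridinium salt, which is why those couplings and oxidations are run in 2,6-lutidine.

That displacement needs the leaving group to be on the anomeric carbon. Yours is at the 3′ position, an ordinary secondary carbon, while the anomeric carbon carries thymine. This is standard nucleotide chemistry, for which pyridine works well. Couple for the customary few minutes, oxidise as planned, and expect the hexyl thymidine 3′-phosphodiester, with one main phosphorus signal that lacks the large one-bond P–H splitting.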